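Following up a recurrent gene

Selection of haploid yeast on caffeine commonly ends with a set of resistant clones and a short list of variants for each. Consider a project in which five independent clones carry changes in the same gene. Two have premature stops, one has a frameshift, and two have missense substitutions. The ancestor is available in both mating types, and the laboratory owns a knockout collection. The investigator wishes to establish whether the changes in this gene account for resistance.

The decisive test is to reconstruct the observed alleles. Taking the knockout from the freezer is quicker, but assumes that disruptive mutations equal complete loss. They often do, yet a deletion can be sensitive where the evolved alleles confer resistance, even when both behave alike on related stresses and pathway reporters. How often this happens is unknown.

Introduce several exact changes, including a stop and a missense substitution, individually at the ancestor's native locus. Preserve the surrounding sequence and match any marker in the control. Spot tenfold dilutions of the ancestor, reconstructions and evolved clones on the original caffeine medium and on plain medium, adding the deletion as a comparator. An allele is sufficient when its reconstruction matches its evolved clone, whatever the deletion does.

Confirm by backcrossing. Two resistant spores per tetrad indicate one locus. In pools of about twenty spore clones each, a causal or tightly linked variant should approach 100% of resistant reads and 0% of sensitive reads. The cross can also locate additional contributors when reconstruction gives only partial resistance.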